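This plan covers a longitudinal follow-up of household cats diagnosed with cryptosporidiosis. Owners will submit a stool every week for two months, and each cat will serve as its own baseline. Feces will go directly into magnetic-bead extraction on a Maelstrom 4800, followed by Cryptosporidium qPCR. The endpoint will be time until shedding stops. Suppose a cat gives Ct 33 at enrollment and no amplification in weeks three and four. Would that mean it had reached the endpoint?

Those results alone will not count as clearance. Direct extraction of cat stool on this machine can hold the PCR back by roughly six cycles and hide continued shedding. Using the same cat does not guarantee the same inhibition each week.

Every negative visit will therefore get a separate reaction with 2 µL of extract and a fixed target spike. We will subtract the mean Ct of equally spiked water, treating a gap over one cycle as inhibition and over three as strong.

If about ten early negatives show strong inhibition, we will split stools, including similarly stored positives, into 100 mg pairs. Under a fume hood, one portion gets 1 mL of chloroform:methanol (2:1), 30 seconds of vigorous mixing and 10 seconds of vortexing. After 5 minutes at 2,000 rpm, both liquid layers are discarded and the solids dried for 10 minutes at 40°C. Both portions are then extracted.

This typically recovers three to four cycles without losing positives. We will use it for all visits if the gap narrows and no unspiked positive comes up later. The correction is partial, so strongly inhibited negatives will be diluted or repurified, with the undiluted result retained, before we assign a clearance date.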